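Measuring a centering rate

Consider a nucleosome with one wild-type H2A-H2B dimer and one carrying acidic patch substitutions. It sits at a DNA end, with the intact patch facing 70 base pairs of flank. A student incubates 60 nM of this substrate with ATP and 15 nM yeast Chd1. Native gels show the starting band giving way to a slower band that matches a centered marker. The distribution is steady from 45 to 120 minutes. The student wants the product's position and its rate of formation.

Begin by identifying the motor. ISWI enzymes such as ACF move an octamer toward its intact acidic patch, so they would carry this substrate through the center and toward the opposite end. When there is less enzyme than nucleosome, that second stage can take overnight to days. An ISWI experiment would therefore call for sampling to about 90 hours alongside a reaction with excess enzyme.

Here the motor is Chd1, which centers these asymmetric nucleosomes. The plateau can be read in the ordinary way, and the existing two-hour course is sufficient.

Subtract the background and express the centered band as a fraction of each lane. Confirm, as in any sliding assay, that the shift requires ATP. If the rise follows a single exponential, fit

F(t) = F₀ + (P − F₀)(1 − exp(−kt)),

where F₀ is the initial centered fraction, P is the plateau and k is the observed rate constant. Inspect the residuals for systematic departures. Report a centered product, and give k together with the temperature and reactant concentrations.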